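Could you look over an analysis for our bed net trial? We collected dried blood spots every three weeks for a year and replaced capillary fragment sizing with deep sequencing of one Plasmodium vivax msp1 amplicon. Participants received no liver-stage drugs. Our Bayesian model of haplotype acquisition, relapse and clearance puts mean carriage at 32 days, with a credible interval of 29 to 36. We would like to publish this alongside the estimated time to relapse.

Plan on presenting both figures as probably too short. However deeply you sequence, you are reading one locus, and a relapse can carry the haplotype already seen. A model can then explain continuous carriage as several brief bouts linked by relapses, and it tends to prefer that account. Your tight interval does not measure this bias.

1. Generate artificial trials with your visit schedule and haplotype frequencies. Try true means of 30, 60, 90 and 150 days, varying the duration distribution's shape, detectability and relapse rate.
2. Analyse each with your existing model and priors, then plot fitted against true duration and time to relapse.
3. Regard every true mean that returns about 32 days as plausible, even if it is far above 36.
4. Unless long durations are recovered, write: "Mean detectable carriage is probably at least about 32 days and may be much longer. Relapse frequency is probably overstated."

Adding loci that distinguish sibling parasites may help, but simulate that too. The bias is established for only one model family, so check its size in yours.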